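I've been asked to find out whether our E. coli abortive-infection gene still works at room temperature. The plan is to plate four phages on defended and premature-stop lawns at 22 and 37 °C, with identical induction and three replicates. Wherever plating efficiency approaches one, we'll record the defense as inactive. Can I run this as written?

The word "inactive" would rest on the phage completing one task, with no measure of how well. If modest performance is enough, a severe handicap goes unseen. Sensor kinase mutants do this: a fraction of normal enzyme activity operates a reporter gene fully, so they pass as normal.

Here the handicapped party would be the phage, which can probably form plaques on much reduced yields. A defense that merely weakens in the cool could seem to switch off. I can't predict whether it does weaken.

Since even consistent plating can understate protection, I'll add liquid multiplication for every phage at both temperatures. I'll confirm that the strains grow equally, infect at 0.001 to 0.01 phage per cell, and measure input in cell-free medium. Each temperature needs its own pilot to find at least hundredfold control amplification before the plateau. Then I'll titer cell-free samples on a defense-free host, in biological triplicate, and reserve "no defense detected" for conditions where both assays are negative.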